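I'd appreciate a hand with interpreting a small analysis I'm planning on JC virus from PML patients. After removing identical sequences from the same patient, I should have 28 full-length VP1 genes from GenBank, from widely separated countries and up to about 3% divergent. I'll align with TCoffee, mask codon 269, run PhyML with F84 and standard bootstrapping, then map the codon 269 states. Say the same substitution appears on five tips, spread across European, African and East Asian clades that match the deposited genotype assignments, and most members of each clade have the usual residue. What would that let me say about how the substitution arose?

The obvious reading is that the substitution arose independently several times. Five tips scattered among clades that mostly carry the usual residue are much more easily explained by repeated mutation than by one ancient change followed by many reversions.

That reading would fail if the tree were wrong enough for those five sequences really to belong together. With at most 3% divergence over roughly 1,060 bases, even the most distant pair differs at only about 30 sites, so some shallow branches will have weak bootstrap support. However, your argument rests on the major clades, and these agree with the deposited genotypes and known geographic structure of JC virus. Masking codon 269 prevents the substitution from influencing the tree, and alignment or model choice should matter little at this divergence. Recombination is also a poor alternative, since it would need to move the same short stretch into several geographically separated lineages while leaving their genotype signatures intact.

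Weak branches affect only the exact count. If two mutant tips fall in the same clade without well-supported separation, they could share an origin, so report at least three origins and up to five.

The straightforward reading holds: this is a recurrent, convergent substitution on different genotype backgrounds. It fits the mutation arising within individual patients, rather than being inherited from a single circulating PML-associated lineage.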